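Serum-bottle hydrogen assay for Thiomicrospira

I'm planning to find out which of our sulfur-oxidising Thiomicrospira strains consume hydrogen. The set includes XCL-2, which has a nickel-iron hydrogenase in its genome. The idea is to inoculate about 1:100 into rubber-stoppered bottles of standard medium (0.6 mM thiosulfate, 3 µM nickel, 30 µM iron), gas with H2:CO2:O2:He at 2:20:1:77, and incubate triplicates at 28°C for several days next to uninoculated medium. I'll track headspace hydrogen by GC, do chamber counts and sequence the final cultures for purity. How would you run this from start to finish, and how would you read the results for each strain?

Run it with the medium and gas you propose, using a generous headspace, and score each strain by hydrogen loss relative to the uninoculated bottles.

Put about 10 mL of medium in each 120 mL bottle, seal with thick butyl stoppers, and check that the pH is suitable after equilibration with 20% CO2. Inoculate from active cultures, take starting gas samples and counts, and shake at 28°C. Sample daily for about a week, treating the blanks identically and recording pressure so that you can calculate hydrogen in micromoles. Follow slow strains for longer, and sequence the final cultures.

A progressive loss beyond the blanks in all three bottles, with a pure culture, identifies a consumer. Counts that keep rising as hydrogen falls suggest that it supports growth, which you can confirm against hydrogen-free bottles. Growth with unchanged hydrogen means no consumption under these conditions. A strain that neither grows nor consumes hydrogen needs repeating, as does a contaminated one. XCL-2 is a likely consumer, but score it by the same criteria, since genes alone do not establish activity.

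Could the conditions hide a capable strain? That would take persistent repression by thiosulfate, too little hydrogen, or an unsuitable oxygen supply. At 0.6 mM, thiosulfate provides a small starter ration that should soon be exhausted. Two percent hydrogen gives roughly 15 µM in solution, enough for typical uptake hydrogenases, while 1% oxygen is low enough to suit these microaerophiles. Nickel and iron are supplied for enzyme assembly.

The suggested fill also leaves enough oxygen. Each bottle holds roughly 90 µmol of hydrogen and 45 µmol of oxygen. Its 6 µmol of thiosulfate needs at most 12 µmol of that oxygen, leaving enough to oxidise about 70% of the hydrogen. Uptake should therefore be easy to see, even if it levels off before the hydrogen is gone.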